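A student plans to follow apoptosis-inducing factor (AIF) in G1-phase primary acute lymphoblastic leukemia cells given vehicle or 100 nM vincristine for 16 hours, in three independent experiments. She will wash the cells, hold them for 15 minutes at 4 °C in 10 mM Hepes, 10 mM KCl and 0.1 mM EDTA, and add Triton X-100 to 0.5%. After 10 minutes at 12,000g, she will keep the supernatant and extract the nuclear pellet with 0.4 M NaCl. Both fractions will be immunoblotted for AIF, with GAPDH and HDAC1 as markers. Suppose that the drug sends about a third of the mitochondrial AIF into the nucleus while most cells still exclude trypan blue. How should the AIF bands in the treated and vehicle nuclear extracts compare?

The blot will detect any AIF that pellets and is then released by salt, whether or not it was nuclear in the living cell. The main question is therefore where mitochondrial AIF goes. Intact mitochondria would sediment at 12,000g, and neither GAPDH nor HDAC1 would reveal them. However, she adds 0.5% Triton X-100 before spinning, which should dissolve the mitochondrial membranes and leave most of their AIF in the supernatant. Any that remains anchored in membranes should also be poorly extracted by salt alone.

Some solubilised AIF could bind chromatin in the low-salt lysate or remain in liquid trapped in the pellet. Without translocation, that would give similar background bands in both samples. As a rough illustration, 10% carryover would put 10% of total AIF in the vehicle extract and about 40% in the treated extract, a fourfold difference. Even 30% carryover would leave nearly a twofold difference. Rinsing the pellet and probing for an inner membrane protein such as COX IV would help document the separation.

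The opposite risk is losing genuine nuclear AIF during preparation. Low salt favours its association with chromatin, however, and 0.4 M NaCl should release much of this largely electrostatic binding. With most cells still excluding trypan blue, wholesale loss from disintegrated cells is also unlikely, and HDAC1 will show whether nuclear recovery is comparable.

She should see a clearly stronger AIF band in the treated nuclear extract, relative to HDAC1, with a faint or absent band in the vehicle extract. The translocated form may run slightly lower, at about 57 rather than 62 kDa, if it has been cleaved from its membrane anchor. The supernatant should retain plenty of AIF in both samples, falling by roughly a third after treatment, because it contains the dissolved mitochondria as well as the cytosol.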